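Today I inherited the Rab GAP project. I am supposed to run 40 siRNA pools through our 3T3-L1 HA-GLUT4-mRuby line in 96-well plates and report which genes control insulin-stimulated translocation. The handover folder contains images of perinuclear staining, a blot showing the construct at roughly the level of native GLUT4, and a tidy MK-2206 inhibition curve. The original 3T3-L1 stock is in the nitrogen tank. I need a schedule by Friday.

Nothing in that folder tells me whether the construct notices a knockdown. It could pass those tests and still give me a plate of false negatives. Even matched expression means twice the total GLUT4, although I cannot assume that dosage would be the cause.

I will thaw the original stock first. If live, cold, glucose-free LM048 staining works and falls with GLUT4 siRNA, screening those cells is my best option.

If we need the HA line, I will pilot ten regulators in both, including Rab10, Stx6 and Vps45, and verify similar depletion. At zero, 1 and 100 nM insulin, I will measure surface GLUT4, total GLUT4 and surface transferrin receptor. Then I will divide by non-targeting wells and fit HA-line responses against parental responses.

I need a GLUT4 slope near one, with scatter that my replicates explain. If transferrin receptor agrees while GLUT4 is flat, I will abandon the reporter, since rescaling cannot recover missed effects. If both are flat, I will examine transfection and noise. My schedule will also reserve parental plates for important negatives.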